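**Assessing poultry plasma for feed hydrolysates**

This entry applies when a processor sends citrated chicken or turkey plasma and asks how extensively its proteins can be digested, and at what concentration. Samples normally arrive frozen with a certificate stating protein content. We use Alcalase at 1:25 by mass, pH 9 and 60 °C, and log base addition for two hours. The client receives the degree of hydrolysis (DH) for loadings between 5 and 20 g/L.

Do not report a simple water dilution as the proteins' full potential. With bovine plasma, expect small solutes to depress DH by roughly a third even at the bottom of this range. Evidence is limited to one source and enzyme, so test poultry material as follows.

1. **Set aside an untreated aliquot.** It provides the comparison and represents any process that omits desalting.
2. **Dialyse the remainder in the cold.** Use distilled water and tubing rated near 14 kDa. This is the essential step, because dilution alone lowers enzyme and contaminants together.
3. **Refresh the bath until conductivity settles near 1 µS/cm.** A reading that stays close to fresh water shows that little salt is still emerging.
4. **Measure the retained protein.** Dialysis invalidates the certificate value, so calculate loadings and Alcalase additions afresh.
5. **Digest both materials at 5 and 20 g/L as a minimum.** The low pair reveals suppression that survives dilution, and the high pair shows whether it grows with loading.
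6. **Compute DH (%) as 100 × V × N / (m × α × h).** Enter base volume V in mL, normality N, protein mass m in grams, and α = 0.992. Use a peptide bond content h appropriate to the species, since 8.3 meq/g is the bovine figure.
7. **Examine the height and shape of both curves.** Their separation measures the effect of dialysis. A decline confined to untreated plasma is not evidence that protein inhibits the enzyme.
8. **Cross-check with free amino groups.** This helps distinguish extra cleavage from altered titration behaviour.
9. **Profile peptide sizes at matched DH.** Equally hydrolysed samples can contain different products.

Report both sets of values and say which fits the client's process. Attribute any difference to dialysable components in general, unless adding a particular compound back to the dialysed sample reproduces it.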